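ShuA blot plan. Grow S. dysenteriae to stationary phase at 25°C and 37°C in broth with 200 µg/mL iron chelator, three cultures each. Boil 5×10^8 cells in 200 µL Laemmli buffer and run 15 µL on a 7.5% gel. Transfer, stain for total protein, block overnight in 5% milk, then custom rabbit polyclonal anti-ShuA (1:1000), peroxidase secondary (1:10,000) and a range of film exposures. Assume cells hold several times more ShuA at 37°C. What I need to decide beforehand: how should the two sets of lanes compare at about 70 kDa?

If this blot misled me despite even total-protein staining, I'd look first at band identity, which that stain cannot check. Iron starvation induces other outer-membrane receptors of roughly 70 to 80 kDa, and a polyclonal could recognise one. To hide a several-fold difference, though, that protein would have to comigrate and give a signal rivalling ShuA's. The chelator should induce ShuA well, and antibody raised against it should strongly favour it over distantly related receptors. Some background is plausible, but a dominant impostor is unlikely. A shuA deletion lane would confirm the assignment.

I'd next suspect film saturation, which could make unequal bands look alike. My exposure series should reveal that, and about 4×10^7 cells per lane is an ordinary load. Any temperature effect on cell size would show in the total-protein stain.

I therefore expect a clearly stronger band at about 70 kDa in all three 37°C lanes, with a weaker or barely visible band at 25°C. On unsaturated exposures the difference should be roughly several-fold relative to total protein, although film will give the direction more reliably than the exact ratio.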